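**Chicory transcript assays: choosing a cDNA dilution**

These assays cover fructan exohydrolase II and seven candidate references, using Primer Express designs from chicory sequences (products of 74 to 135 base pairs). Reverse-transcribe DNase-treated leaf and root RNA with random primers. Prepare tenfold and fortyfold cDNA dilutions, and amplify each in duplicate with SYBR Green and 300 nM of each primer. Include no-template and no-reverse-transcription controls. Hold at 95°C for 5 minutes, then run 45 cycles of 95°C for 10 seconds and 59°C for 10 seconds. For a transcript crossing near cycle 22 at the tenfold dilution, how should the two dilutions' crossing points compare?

The fortyfold dilution supplies one quarter as much template as the tenfold dilution. If the product doubles each cycle, it takes two extra cycles to make up that difference. At 90% efficiency it takes about 2.2 cycles, so ordinary differences between primer pairs barely alter the spacing. Products of 74 to 135 base pairs are short enough to amplify efficiently with this fast programme.

SYBR Green also detects primer dimers and other unintended products, which raises the question of whether they could shift the crossing points. To do so, they would have to contribute appreciable fluorescence by cycles 22 to 24. With designed primers at 300 nM, dimers usually emerge after cycle 30, if at all, and a product running ten cycles behind contributes roughly a thousandth of the signal at threshold. Anything that accumulates late in the 45 cycles cannot change a crossing point already passed, and the no-template controls will show when dimers appear. Nothing here suggests an off-target product abundant enough to compete with a transcript this well expressed.

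Both dilutions should therefore fall comfortably within the measurable range, with duplicates agreeing to within a few tenths of a cycle. The fortyfold dilution is adequate for this transcript and uses less cDNA. **It should cross about two cycles later than the tenfold dilution, near cycle 24 compared with cycle 22.**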